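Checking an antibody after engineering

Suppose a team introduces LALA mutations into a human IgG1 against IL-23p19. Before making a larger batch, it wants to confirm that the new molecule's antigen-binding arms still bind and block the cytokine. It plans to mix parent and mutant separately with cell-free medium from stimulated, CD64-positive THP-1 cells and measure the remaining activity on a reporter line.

Fc format affects anti-IL-23 potency when these producers share the well, where wild-type IgG1 outperforms LALA roughly tenfold. Predicting potency there would require comparing both versions in co-culture as well. This team, however, is asking only about the antigen-binding arms, which the soluble assay tests directly.

Titrate parent and mutant on one plate against a fixed, subsaturating amount of cytokine, including an isotype control and reaching both plateaus. If IC50 and maximal inhibition agree within normal assay variation, accept the arms as intact and make the larger batch.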